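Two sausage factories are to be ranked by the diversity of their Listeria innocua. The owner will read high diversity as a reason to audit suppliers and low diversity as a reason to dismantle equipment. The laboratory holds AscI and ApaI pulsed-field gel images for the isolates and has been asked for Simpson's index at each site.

The index is D = 1 − Σn(n − 1)/[N(N − 1)], where n counts each type's isolates and N is their total. A dominant clone supplies most of that sum. Yet such a clone can be wholly untypeable with ApaI, so requiring both profiles can delete it, inflate D and misdirect attention towards suppliers.

Therefore count everything with a good AscI pattern, grouping by AscI and then by ApaI outcome. Accept "non-typeable" as an outcome when failure recurs on a fresh plug that AscI cuts, beside a successful ApaI control. Calculate D from those counts.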